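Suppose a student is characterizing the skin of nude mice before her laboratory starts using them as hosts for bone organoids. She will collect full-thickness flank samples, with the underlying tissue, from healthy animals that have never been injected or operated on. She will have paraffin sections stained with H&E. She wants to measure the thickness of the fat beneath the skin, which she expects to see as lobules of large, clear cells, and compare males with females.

**1. When is a clear, round space an unreliable sign of a fat cell?**

It is unreliable in Matrigel grafts of rat periosteal organoids under nude mouse skin. Those contain vacuoles that resemble adipocytes but are negative for perilipin and Oil Red O. Remnants of gel are the favored explanation, although this has not been demonstrated. Injured fat also calls for care, since dead adipocytes can leave oil cysts.

**2. Does either concern apply to her samples?**

Neither applies. Her mice are healthy and have never been injected or operated on, so the tissue contains no implant or wound. Ordinary lobules of closely packed cells with thin rims and flattened nuclei can be identified as adipose tissue on H&E alone.

**3. How should she obtain her measurement?**

She should section perpendicular to the skin at a consistent flank site and measure the fat layer at several evenly spaced points. She should then average those values for each mouse and compare the sexes, using her routine slides as planned.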